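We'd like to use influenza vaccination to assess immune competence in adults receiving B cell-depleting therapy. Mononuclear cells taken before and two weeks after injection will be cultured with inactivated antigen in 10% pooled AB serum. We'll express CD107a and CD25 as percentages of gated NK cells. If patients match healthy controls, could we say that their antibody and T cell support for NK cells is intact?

Missing B cells will alter the cell proportions, but gating on NK cells removes that simple counting artefact. The larger issue is that your culture provides something the subjects may lack. A test that replaces a missing component can make a deficient system perform normally.

Here healthy serum donors lend your patients anti-influenza IgG. That can support CD107a and CD25 at both visits, even in someone who makes no vaccine antibody. CD25 offers no separate assurance about T cells, because its induction depends on IgG and type I interferon, and not detectably on IL-2. A match would show that patients' NK cells respond to borrowed antibody, and could badly overstate their own immunity.

Assess their antibodies by CD107a, using each person's pre- and post-vaccination plasma on the same baseline cells. Begin with split antigen and six-hour cultures, and keep vaccine types apart. Post-vaccination plasma can increase the response, but published findings are mixed, so determine the direction in your healthy controls.

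Assess cellular support by IFN-γ, in intact and protein G-depleted portions of one serum lot, checking in controls that it survives depletion and falls with anti-IL-2. Compare patients with controls of the same cytomegalovirus status, ideally from pretreatment serology, so that carriers' weaker responses aren't blamed on therapy.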